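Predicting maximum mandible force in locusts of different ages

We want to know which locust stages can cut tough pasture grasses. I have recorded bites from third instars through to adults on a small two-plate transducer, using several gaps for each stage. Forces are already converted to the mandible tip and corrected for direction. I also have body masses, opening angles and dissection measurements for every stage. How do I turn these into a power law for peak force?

The usual approach is to fit one curve of force against opening angle and lift every bite to its summit. Its flaw is the assumption that all stages peak at the same angle. A nymph biting wide may be almost at its best while an adult at a narrower angle is well past its own. Pooling would then inflate the nymphs and lower an exponent that was already too low.

Build a curve for each stage from your dissections:

F(θ) = σ exp[−β(1 − L(θ)/Lopt)²] × (V/Lopt) × cos φ(θ) × Li(θ)/Lo.

L is fibre length, Lopt its optimum, V muscle volume, φ pennation, and Li and Lo the effective in-lever and out-lever. Take peak stress σ and shape β from locusts or near relatives.

Fit the angle where L equals Lopt stage by stage, then regress it on mass. Normalise each resulting curve to a maximum of one, divide each bite by the matching value, and fit your power law.

A shift is not established for locusts, and this fit assumes full effort, so inspect the stage estimates and confirm that residuals no longer track angle.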